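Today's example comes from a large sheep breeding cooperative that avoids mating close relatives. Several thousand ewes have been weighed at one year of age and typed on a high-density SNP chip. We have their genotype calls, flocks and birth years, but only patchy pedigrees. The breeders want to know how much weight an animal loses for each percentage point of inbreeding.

Regress weight on F_ROH, the genome fraction in long runs of homozygosity, adjusting for flock, year and ancestry. Divide the slope by 100. Within these runs, even untyped rare recessives are homozygous. The convenient frequency-based coefficient, F_UNI, also counts chance matches at common SNPs. If rare variants cause the depression, that noise shrinks its slope to roughly var(F_ROH)/var(F_UNI) of the F_ROH slope, especially in outbred flocks. The human cutoff, 1.5 Mb, needs revalidating for sheep. Findings differ between laboratories, so fit both coefficients together and see which carries the effect.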